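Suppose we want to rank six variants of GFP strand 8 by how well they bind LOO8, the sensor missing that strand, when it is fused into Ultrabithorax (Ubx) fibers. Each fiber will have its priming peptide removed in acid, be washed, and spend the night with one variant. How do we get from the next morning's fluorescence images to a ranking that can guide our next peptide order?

Model a fiber's brightness as F = B + Aθ. Here B is background, A is the signal available from working sensors, and θ is the fraction of those that a variant fills. A matched no-peptide fiber estimates B, so F − B = Aθ.

Every comparison therefore depends on A. Stripping and washing at 0.3–0.5 M NaCl leaves A effectively zero, plausibly because Ubx obstructs the emptied pocket. Even excellent binders would then look inactive. Using 1.0–1.25 M restores A, whereas at 1.5 M the signal cannot be separated from B.

So include 1.0–1.25 M NaCl in a 10-minute strip with 0.1 M glycine-HCl, pH 2.0, and in three 10-minute phosphate washes, pH 8.0. Incubate each variant at 120 µM overnight at 25°C in phosphate with 0.5 M NaCl, alongside unmodified strand 8. Use new fibers for each, since reuse is unproven.

Dividing by the reference gives R = (F_variant − B)/(F_reference − B). This reflects binding only insofar as the complexes are equally bright. Rank by R once the reference clearly exceeds the no-peptide control.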